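Samples keep changing for as long as their reactive parts stay together. Platelets in citrated blood, for example, gradually clump on a rotating mixer. The counter finds fewer single platelets as time passes, so after a few hours a healthy person can appear mildly deficient. The handling has become part of the result.

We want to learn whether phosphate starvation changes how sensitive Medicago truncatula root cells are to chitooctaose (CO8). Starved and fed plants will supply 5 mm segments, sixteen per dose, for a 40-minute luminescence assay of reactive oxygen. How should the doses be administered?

A convertible ingredient will spend the assay in conditions that convert it, so its starting amount will overstate what remains. CO8 is depleted like the single platelets, although by cutting: root chitinases can halve it in 10 minutes. Sensitivity will be underestimated, and if starvation alters digestion, we could mistake that for altered perception. A mixer can be switched off, but roots need an inhibitor.

1. Rest segments overnight in 200 µL water.
2. Pretreat for 30 minutes with 1 mM acetazolamide.
3. Apply CO8 and detection reagents with 1 mM acetazolamide again, and record immediately.
4. Run solvent-only pretreatments and doses alongside, with separate blanks.
5. Compare the protected curves, checking by mass spectrometry that residual CO8 loss is similar in both groups.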